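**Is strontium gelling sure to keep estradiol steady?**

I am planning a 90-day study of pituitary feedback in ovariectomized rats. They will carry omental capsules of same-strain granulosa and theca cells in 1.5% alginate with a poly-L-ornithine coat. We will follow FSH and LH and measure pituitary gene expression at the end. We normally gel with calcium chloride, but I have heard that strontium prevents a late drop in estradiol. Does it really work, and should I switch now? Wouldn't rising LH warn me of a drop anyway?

Yes, in coated omental capsules like yours that show the drop, strontium prevents it. Estradiol stays steady for 90 days, with no apparent change in progesterone, FSH or LH. The direct evidence is narrow, though, and you may not need the swap. Results differ between labs for reasons nobody has identified. Uncoated calcium-gelled beads injected under the skin in hyaluronic acid, for instance, can keep estradiol near intact levels through week 12.

And no, LH will not warn you. When estradiol slides from about day 40–60, both gonadotropins stay suppressed. Progesterone holds too, and the capsules look intact, with mostly live cells. You could interpret your pituitary data as a response to constant estradiol when it had been declining for a month or more.

Here is what I would do.

1. Run your calcium capsules alongside empty-capsule and ovary-intact controls, measuring estradiol and progesterone weekly through day 90. This is the step that matters most.
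2. Check the retrieved implants for mineral. Calcification is the leading explanation, although stiffness or a direct effect of the ion on the cells is also possible.
3. If estradiol just bounces around a stable level, leave the gel alone.
4. If only estradiol heads downward for several weeks, compare calcium and strontium in otherwise identical capsules, even if you found no mineral. Keep the alginate at 1.5% (w/v) and substitute strontium chloride, working out the concentration and gelling time yourself.
5. If progesterone moves as well, or both gels give a decline, look at cell loss, oxygen supply and luteinization.

The swap's safety, its effects on uterus and bone, and its performance past day 90 remain open questions. If a colleague wants the bones from your rats, add empty strontium-gelled capsules, since strontium can affect bone by itself.

For your feedback study, get the calcium time course first, and move to strontium if it shows a drop that the swap removes.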